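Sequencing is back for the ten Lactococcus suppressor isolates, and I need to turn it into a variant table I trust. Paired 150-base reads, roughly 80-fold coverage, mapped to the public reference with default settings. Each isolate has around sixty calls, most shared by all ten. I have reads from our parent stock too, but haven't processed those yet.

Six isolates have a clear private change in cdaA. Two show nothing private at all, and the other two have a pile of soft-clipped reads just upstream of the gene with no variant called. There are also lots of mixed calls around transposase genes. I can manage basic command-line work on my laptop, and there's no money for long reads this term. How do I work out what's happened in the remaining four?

The two isolates with soft-clipped reads probably have an insertion sequence upstream of cdaA, altering its expression. Small-variant callers routinely miss these. I'd run the parent and all ten isolates through breseq, which is free, runs on a laptop (through WSL on Windows) and detects new junctions as well as point mutations.

Install it through Bioconda, trim adapters with fastp and use the annotated GenBank reference, including any known plasmids. Process the parent first, because most shared calls will be differences between your stock and the reference. Remove those with gdtools SUBTRACT, then build your table with gdtools COMPARE. Recovering the six known cdaA changes is a useful check. The mixed transposase calls are most likely reads mismapped between near-identical copies, so flag and exclude them.

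For the clipped pair, inspect the unassigned junction evidence as well as the predicted mutations, and view the region beside the parent in IGV. BLAST several clipped ends against ISfinder or your reference. Matches to opposite ends of one element, usually with a short target duplication, support an insertion. Matches to a unique distant site suggest a rearrangement. PCR across the site should give a product roughly 0.8 to 1.5 kb larger than the parent's for a typical element, so allow extra extension time, then Sanger sequence both junctions.

For the other two, look for new junctions, missing coverage and regions of doubled depth, then revisit filtered calls. Start with cdaA, its promoter and neighbouring glmM, followed by potassium and glycine betaine transport genes if your parent has high c-di-AMP. Rerun with breseq's -p option in case the isolates are mixed, and check that the original mutation is still present, since reversion to the reference produces no call.

If nothing emerges, assemble those two and the parent with SPAdes to examine sequence missing from the reference, and retest the phenotype from single colonies. You're unlikely to need long reads.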